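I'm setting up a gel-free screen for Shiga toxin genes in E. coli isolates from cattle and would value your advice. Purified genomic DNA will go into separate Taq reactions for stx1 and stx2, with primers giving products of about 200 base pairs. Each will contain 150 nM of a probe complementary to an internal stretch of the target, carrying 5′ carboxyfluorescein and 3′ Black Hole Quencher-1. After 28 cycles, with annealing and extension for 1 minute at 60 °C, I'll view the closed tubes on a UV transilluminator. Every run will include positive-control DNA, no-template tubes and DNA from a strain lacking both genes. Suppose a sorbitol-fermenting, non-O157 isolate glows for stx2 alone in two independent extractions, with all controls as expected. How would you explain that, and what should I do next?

Fluorescence in this assay arises when Taq cleaves probe that has annealed within the sequence being copied, separating fluorescein from its quencher. One possible concern is that the primers amplify some other region of this isolate's genome, which the negative strain might not share. However, such a product would also need to bind the internal probe at 60 °C and accumulate efficiently within 28 cycles. An unrelated sequence is very unlikely to meet both requirements, so mispriming would tend to weaken a signal rather than create one.

Contamination is the other candidate, but it would have to affect two independent extractions, at a level sufficient for visible fluorescence, while sparing the negative strain and blanks. That is also unlikely.

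Sorbitol fermentation does not conflict with the result. Failure to ferment sorbitol is a feature of typical O157:H7, whereas most non-O157 Shiga toxin-producing E. coli ferment it. The stx genes travel on prophages among many serotypes, and strains with stx2 alone are common in cattle.

The best explanation is therefore a genuine stx2-positive, non-O157 isolate. It should be recorded as presumptive STEC, handled under the appropriate local containment rules, and frozen promptly from a purified colony, since the prophage can be lost on subculture. The next step is characterisation, through a reference laboratory if convenient: confirm the species, establish the serotype and stx2 subtype, and test for eae. A toxin immunoassay can address expression, which PCR does not measure. The screen itself needs no change on this evidence.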